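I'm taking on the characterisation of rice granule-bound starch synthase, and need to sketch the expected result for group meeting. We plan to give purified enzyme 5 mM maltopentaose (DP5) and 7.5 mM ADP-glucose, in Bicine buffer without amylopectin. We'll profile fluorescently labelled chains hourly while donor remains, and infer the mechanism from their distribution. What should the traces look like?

The textbook sketches are a travelling bell for an enzyme that releases each product, and an early tail for one that holds on. Both assume that the rules stay fixed as the substrate grows. If later steps are faster, material lingers just before the change and spreads thinly beyond it, so a single reaction can resemble each sketch in turn.

Barley's enzyme behaves that way. Extension looks distributive through DP6, DP7 builds up, and from DP8 activity is roughly three times higher and apparently processive. With no explanation for that threshold, I can only suspect it in rice. If it's shared, I should see orderly steps to DP7, a drop at DP8 and a shallow tail. I might then call the enzyme distributive from the first trace, or credit the whole tail to processivity from the last. Starting at DP7 would leave me right on the ambiguous boundary.

I'll show that sketch as tentative, along with the work that would decide it. We should measure rice's initial rates on every length we can buy, at equal, subsaturating molarity, and simulate one-at-a-time elongation with them. We should then follow maltotriose and an acceptor at or above any jump, starting with DP8 to DP10, and compare each with the simulation at equal glucose incorporation. If long chains are extended processively, their tail should outrun the model, and their multiple-addition fraction should extrapolate to a positive value at zero conversion.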